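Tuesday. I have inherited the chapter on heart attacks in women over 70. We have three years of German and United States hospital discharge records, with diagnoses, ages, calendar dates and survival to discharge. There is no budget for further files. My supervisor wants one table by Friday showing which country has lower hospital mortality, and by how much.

Before dividing anything, I should ask where a woman who dies forty minutes after arriving ends up. In Germany she is normally an inpatient. In America she may be an outpatient, and I would never see her. Since deaths cluster on arrival, Germany could look worse just for counting her.

I cannot recover those women, so I must start both populations at a point that both systems capture. I will flag every stay whose admission and discharge dates match, using the dates because the supplied duration may round up to one day. From each country's N cases I subtract all N0 flagged stays, survivors included. From its D hospital deaths within 30 days I subtract the D0 flagged deaths. That gives (D − D0)/(N − N0).

Friday's table will show age-standardized ratios before and after exclusion, with transfers retained in both. My footnote must say that exclusion understates mortality, discards deaths that early care might influence, and misses brief overnight stays. Whatever difference survives is not proof of better treatment.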